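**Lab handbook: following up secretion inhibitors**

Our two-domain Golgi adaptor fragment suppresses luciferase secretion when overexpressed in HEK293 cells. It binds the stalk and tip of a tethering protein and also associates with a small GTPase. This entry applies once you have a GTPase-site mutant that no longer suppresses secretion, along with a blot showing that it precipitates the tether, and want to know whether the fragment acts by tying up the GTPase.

1. **Compare parent and mutant on stalk-deleted, tip-deleted and whole tether.** This is the essential step, because one remaining attachment can precipitate whole tether and conceal the other's loss. The parent must bind a deletion for that comparison to count.
2. **Keep the fragment used for secretion.** Selectivity in a shorter piece may not carry over.
3. **Disable each tether-binding site in the parent separately.** Continued suppression shows that a contact is dispensable, but does not prove GTPase sequestration, since the other remains.
4. **Measure binding and suppression across truncations.** A piece that suppresses without binding GTPase argues against simple sequestration, although the longer fragment could still involve it.
5. **Try matched cells whose tether lacks the suspected region.** Lost sensitivity implicates that region, provided baseline secretion remains measurable. Check a tether-independent cargo that uses the GTPase to detect general disruption.
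6. **Match the claim to step 1.** Assign the effect to GTPase binding only when both attachments persist. If one is also lost, state that either or both of the lost interactions may be needed.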